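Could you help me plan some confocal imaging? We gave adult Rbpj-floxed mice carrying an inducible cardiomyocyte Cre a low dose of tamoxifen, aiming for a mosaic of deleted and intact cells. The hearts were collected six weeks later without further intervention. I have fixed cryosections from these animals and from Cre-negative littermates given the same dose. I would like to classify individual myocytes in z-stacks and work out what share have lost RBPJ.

Your classification depends on intact myocytes staining reliably, so the antibody matters more than any microscope setting. Clone T6709 appears to detect RBPJ in its Notch-activated state and gives almost nothing in resting adult myocardium, despite the protein being present. In your mosaic it could make intact cells look deleted, and extra gain or amplification is no dependable remedy.

1. Obtain an antibody against total RBPJ, such as rabbit monoclonal D10A4 from Cell Signaling. It may be listed as anti-RBPSUH.

2. Pair it with mouse anti-α-actinin, and include wheat germ agglutinin and DAPI to place each nucleus within its cell. Rabbit anti-PCM1 shares the RBPJ antibody's host and would need direct conjugation or validated sequential staining.

3. Pilot your cryosections with and without heat retrieval.

4. Block in 5% BSA and apply the primaries overnight at 4°C. Begin with anti-RBPJ at 1:300, moving toward 1:2,000 if you amplify.

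5. Add fluorescent secondaries for one hour at room temperature, and image both genotypes with identical settings.

6. Keep the condition that best distinguishes intact from deleted myocyte nuclei. Cre-negative hearts should have distinct nuclear and weak cytoplasmic signal, and non-myocytes should stay positive in the mosaics. Score only at depths where those neighbors stain. If the littermates are blank, verify the clone before adjusting detection.

7. Count myocyte nuclei and calculate protein loss as 1 − (positive fraction in mosaics ÷ positive fraction in Cre-negative hearts).

The evidence for this difference between antibodies is qualitative and mostly chromogenic, and laboratories do not all agree. Test it under your fluorescence conditions by putting both clones on adjacent Cre-negative sections. Include an injured heart as a positive control for T6709, so you can distinguish low Notch activity from a failed reagent.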